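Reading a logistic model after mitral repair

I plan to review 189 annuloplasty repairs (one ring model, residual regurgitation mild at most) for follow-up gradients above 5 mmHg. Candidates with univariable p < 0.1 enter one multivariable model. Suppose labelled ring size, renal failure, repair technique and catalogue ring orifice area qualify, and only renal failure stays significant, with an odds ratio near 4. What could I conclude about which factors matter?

Let's start with what each coefficient compares: patients who differ in that factor while the others stay fixed. With one ring model, each labelled size has exactly one catalogue orifice area. We have therefore entered the same information twice, and we are asking what a larger ring does when its area stays the same. Only the slight curvature between size and area separates them, so both standard errors will balloon. Both terms can lose significance even if small rings strongly raise gradients. Technique may also track size, though probably far less tightly.

Next, what else differs between patients with and without renal failure? Anaemia or a dialysis fistula raises flow, and gradient rises roughly with flow squared, so 20% more flow could turn 4 mmHg into nearly 6. Using the same threshold for everyone doesn't cancel that. The association could be real without implying a narrower valve.

We can conclude that renal failure is associated with roughly fourfold odds of a raised gradient, but we cannot conclude that it alone matters or that ring size is irrelevant. We should test size and area jointly, then refit with just one, alongside technique and renal failure. Ring size may well re-emerge.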